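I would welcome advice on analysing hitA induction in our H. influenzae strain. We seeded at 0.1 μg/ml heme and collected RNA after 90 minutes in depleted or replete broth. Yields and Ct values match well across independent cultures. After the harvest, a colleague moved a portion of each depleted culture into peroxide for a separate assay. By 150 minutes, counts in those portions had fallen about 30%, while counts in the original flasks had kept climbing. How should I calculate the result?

Two diverging curves like yours arise when a culture is split and only one portion meets a new stress. The original flasks show how the strain copes with depletion, while the transferred portions also show the effect of peroxide.

A fall after sampling would matter if it occurred under heme starvation alone. Reserves might then have been low at harvest, leaving RNA erratic despite healthy counts, and I would ask you to repeat with about 2 μg/ml heme in the seed. Your loss occurred only with peroxide, which was added after the RNA had been collected. The untreated cells went on growing and your replicates agree, so keep your seed conditions and analyse the samples you have.

First, calculate ΔCt for each culture as hitA Ct minus gyrA Ct. Next, take depleted ΔCt minus replete ΔCt to obtain ΔΔCt. Report induction as 2^(−ΔΔCt), together with the spread across independent cultures. Present the counts from the original flasks as the growth curve for this experiment.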